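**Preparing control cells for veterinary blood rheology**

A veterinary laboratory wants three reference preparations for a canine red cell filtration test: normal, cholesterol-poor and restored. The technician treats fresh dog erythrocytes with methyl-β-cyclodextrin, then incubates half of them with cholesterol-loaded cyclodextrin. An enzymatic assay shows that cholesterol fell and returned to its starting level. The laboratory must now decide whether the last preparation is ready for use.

An extract reveals how much cholesterol a membrane held, but destroys its arrangement. Red cells can regain all their cholesterol, and their central sphingomyelin-rich domains, while still lacking the cholesterol-enriched domains of the rim and still filtering badly. A restored control therefore needs to be examined alive.

Prepare all three conditions from each animal's fresh blood, because cold storage removes domains. Confirm in extracts of washed cells that cholesterol has returned without overshooting.

Dilute mCherry-D4, a non-lytic cholesterol-binding probe, in medium containing 1 mg/mL albumin, and clear aggregates at 20,000 g for 10 minutes. Filipin is no substitute, as it distorts the cells at useful doses. Label suspended cells with 0.55 µM probe for 25 minutes at 20 °C and wash gently. Let them attach to poly-L-lysine coverslips for four minutes, change the medium, allow four minutes of spreading, and take confocal images at once. Hold temperature and timing constant. Stain a second attached aliquot with 0.75 µM BODIPY-sphingomyelin for 15 minutes to locate the central domains.

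The decisive step is to count domains per visible face, with rim and centre tallied separately. Brightness will not serve, since the probe also binds where there are no domains. Confirm positions on unspread cells in uncoated chambers. Call the preparation restored only if content, counts and rim fraction (rim domains divided by all domains) fall within limits fixed in advance from untreated replicates. Otherwise, describe exactly which features returned.

The supporting evidence is slight, confined to room temperature and one add-back regimen, and does not prove that rim domains cause deformability. It may not transfer between species, so first establish that untreated dog cells show rim domains and that depletion removes them.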